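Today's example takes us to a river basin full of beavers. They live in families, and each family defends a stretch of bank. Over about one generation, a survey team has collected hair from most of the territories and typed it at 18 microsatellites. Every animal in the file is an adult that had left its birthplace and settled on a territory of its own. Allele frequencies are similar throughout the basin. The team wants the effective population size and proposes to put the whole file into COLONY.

Should we let them? Think about when family living causes trouble. If you collect youngsters that are still at home, you get relatives in clumps, and you thin those clumps by removing close kin found near one another. That forces you to choose a distance. In a nearly complete sample, a distance well beyond one territory can pull the estimate down substantially, even though you would expect fewer relatives to push it up. The evidence for that is limited, but it is a reason to keep the distance near territory size and to try several values.

Now look at who is in this file. They have all dispersed. There are no litters at home to thin, and two sisters holding neighbouring stretches of river represent their parents' real reproductive success. That is exactly what we want to measure. So the team can go ahead, with no distance filter.

First, they should check genotype quality and merge repeat samples, so that each beaver appears once. Second, they enter the genotypes and marker error rates, keeping to their single generation of sampling. Third, they choose the mating system. Beavers usually form lasting pairs, but if mate replacement or mating outside the pair is common locally, the model should allow half siblings. Fourth, they run the full-likelihood method, repeating it with different random seeds to see that the answer settles. The program infers how often two animals share parents, and the more often they do, the smaller the effective size. Fifth, they confirm that the number of beavers sampled is of the same order as the estimate.

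Finally, they report the estimate with its confidence interval, the sample size and the settings. Their original plan was sound, and deleting related neighbours would only have thrown away information.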